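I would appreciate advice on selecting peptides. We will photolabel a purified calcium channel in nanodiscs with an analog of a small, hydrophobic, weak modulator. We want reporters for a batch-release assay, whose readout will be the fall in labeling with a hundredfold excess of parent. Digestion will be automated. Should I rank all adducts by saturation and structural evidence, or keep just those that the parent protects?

Reply: This looks like the familiar danger of making one property compulsory. For that to cost you anything, though, some of the cases you want must lack the property. They can when the goal is a map of binding sites, because a real pocket may keep its label despite that much parent. Unprotected sites then count as unresolved and need other evidence.

Your targets are different, since a useful reporter is by definition a peptide whose labeling falls under your assay conditions. An unprotected peptide gives no readout, however real its pocket, so the rule has no wanted exceptions to reject.

Use the protection filter. Run replicates with and without parent at the assay's own concentrations, divide labeled peak area by labeled plus unlabeled area, and keep the peptides with the largest, most reproducible drops.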